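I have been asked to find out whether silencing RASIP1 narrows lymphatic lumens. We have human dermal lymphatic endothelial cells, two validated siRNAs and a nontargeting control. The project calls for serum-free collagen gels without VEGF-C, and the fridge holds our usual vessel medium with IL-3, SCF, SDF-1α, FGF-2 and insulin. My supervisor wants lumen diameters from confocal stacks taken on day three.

First I need controls that have lumens. On those five factors alone, lymphatic cells mostly make cords that seem to break up, leaving me little to measure. So I will put 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin into every gel's first feed and renew everything at 48 hours. Hollow, branching networks should develop by 48–72 hours without VEGF-C or phorbol ester. The recipe comes from one laboratory, so I will verify control lumens in CD31-stained cross-sections. If silencing changes nothing, the drugs could be masking its effect.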